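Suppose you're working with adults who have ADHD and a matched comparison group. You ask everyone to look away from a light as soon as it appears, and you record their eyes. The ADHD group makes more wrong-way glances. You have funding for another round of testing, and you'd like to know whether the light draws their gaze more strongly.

That error count blends reflexive capture, rule lapses and response timing. So make fixation offset the go signal, let it precede the light unpredictably, impose a deadline, and keep the fast guesses. Compare curves of accuracy against cue-to-saccade time. The dip below chance measures capture, the 75% crossing measures recovery, and only each group's plateau measures lapses. Expect the dip near 100 ms under urgency, as in macaque gap tasks. Without urgency, people's reflex-like errors often come at 160–250 ms. Labs disagree, so check where your own curves dip and flatten.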